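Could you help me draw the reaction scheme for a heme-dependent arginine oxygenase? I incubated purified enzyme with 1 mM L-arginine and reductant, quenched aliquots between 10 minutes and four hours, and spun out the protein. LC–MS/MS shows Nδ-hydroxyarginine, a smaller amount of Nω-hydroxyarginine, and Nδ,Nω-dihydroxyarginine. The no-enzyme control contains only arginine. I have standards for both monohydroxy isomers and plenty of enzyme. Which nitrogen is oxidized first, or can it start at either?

Most people would draw two branches from arginine and weight them by peak area. However, dihydroxyarginine can revert to monohydroxyarginine without enzyme. If it loses the hydroxyl installed first, it leaves an isomer your enzyme may never have made. Your control cannot reveal this because it never contained the dihydroxy product.

The most useful thing you can do is let your quenched samples age and measure them again.

1. Repeat the time course, adding earlier points. Remove protein, add an internal standard to correct for drift and evaporation, and inject after a short, fixed delay.
2. Quantify the isomers by diagnostic fragments checked against your standards, since they can coelute.
3. Keep those same supernatants at room temperature and reinject after several hours, a day and a week. Anything that grows as dihydroxyarginine falls has a nonenzymatic source.
4. Check whether that source can explain the fresh samples. Fit the dihydroxy concentration during aging to D(t) = D₀exp(−kt), and calculate f as isomer gained divided by D lost. Breakdown contributes about f·k·∫D dt, integrated over incubation and handling. A clear excess suggests another source. This requires calibrated responses, including for D, and decay may differ before quenching.
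5. Supply each monohydroxy isomer as substrate to see which is converted onward. Also inspect the early points, where a breakdown product should lag behind dihydroxyarginine.

If the Nδ isomer leads and breakdown accounts for the Nω isomer, draw arginine → Nδ-hydroxyarginine → dihydroxyarginine. Add a dashed arrow onward to Nω-hydroxyarginine, labeled "proposed nonenzymatic breakdown."

The evidence for that route is thin, so let your own checks decide. Loss over a week says little about the first few hours, and some enzymes do hydroxylate Nω directly. Draw that direct branch only if you find independent support for it.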